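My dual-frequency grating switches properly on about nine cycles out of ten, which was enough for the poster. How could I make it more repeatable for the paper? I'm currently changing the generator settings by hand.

Automate the sequence, since hand switching varies the timing and can pass through the crossover frequency, where the field barely aligns the director. Script the generator or load one arbitrary waveform containing reset, write and rest periods. Start with a one-second reset, switch frequencies at zero crossings, and keep the DC offset at zero.

Hold the temperature within about 0.2 °C, because the crossover moves steeply with it. Write and hold at least a factor of three either side of crossover, and keep high-frequency bursts short to limit heating.

Then log a few hundred cycles with a photodiode on the first diffraction order, which gives you a success rate for the paper. If failures increase through the run, lengthen the rest. If they're scattered, lengthen the reset and look for lingering defects under the microscope. If the cell is surface-patterned and a grid of lines keeps returning, try starting the reset with a slow sweep down through crossover, where director fluctuations can break up the lines.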